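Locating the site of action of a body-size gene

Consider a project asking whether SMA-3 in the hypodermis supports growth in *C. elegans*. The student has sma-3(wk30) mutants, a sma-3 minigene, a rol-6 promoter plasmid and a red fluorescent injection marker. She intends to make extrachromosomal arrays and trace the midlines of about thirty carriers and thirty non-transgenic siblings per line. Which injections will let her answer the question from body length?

The obvious choice, rol-6p::sma-3 alone, can give a misleading negative. Although this collagen promoter works in the hypodermis, the construct can leave mutants short by itself and still improve rescue when combined with pharyngeal constructs. Collagen promoters cycle with the molts and may supply SMA-3 at the wrong times, or the arrays may simply express too little. Neither explanation is established.

Begin instead with elt-3p::gfp::sma-3 (pCS223), injecting rescue constructs at 5–50 ng/μL. Expect partial rescue, with carriers about a fifth longer than their siblings and sometimes more. Its cassette differs from the minigene, so the promoter may not account for the advantage. Include native-promoter sma-3 to show how much rescue is attainable.

If rol-6p::sma-3 fails alone, raising its dose does not help. Co-inject it with myo-2p::sma-3 and marg-1p::sma-3, and compare against those two pharyngeal constructs alone. This comparison matters most, since it reveals what the hypodermal construct adds. The benefit occurs in both wk30 and e491, and in e491 the combination can match the native promoter.

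Grow the animals at 20°C and measure carriers and siblings 96 and 120 hours after egg laying. The later time allows for the mutants' slow development.

Results vary between laboratories, so verify the drivers locally. Express one cassette from the collagen, elt-3 and native promoters in a null mutant, matching dose and marker, and compare several healthy lines with their siblings at 120 hours. This identifies a working driver without explaining why it works. The guidance rests on multicopy sma-3 arrays and may not extend to other Smads or single-copy insertions.

If even the native construct fails, repair the cassette or array first. Otherwise, keep the collagen promoter if it rescues, and switch if only elt-3 does. When both fail, test the pharyngeal combination before excluding the hypodermis.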